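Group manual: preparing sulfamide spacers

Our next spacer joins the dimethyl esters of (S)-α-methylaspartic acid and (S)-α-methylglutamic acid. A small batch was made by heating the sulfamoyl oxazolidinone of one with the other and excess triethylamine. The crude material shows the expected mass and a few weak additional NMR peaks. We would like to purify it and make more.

1. Check each stereocentre for an acidic hydrogen, because that decides whether this route is suitable. Ordinary amino esters have one and can scramble during long heating with base. Here both centres carry methyl groups in its place, so they cannot invert by deprotonation.
2. Keep the heated oxazolidinone procedure, since changing routes offers no stereochemical benefit.
3. Compare the weak peaks with the starting materials and released oxazolidinone, which are likely contaminants.
4. Wash, chromatograph and confirm purity by NMR as usual, then repeat the preparation for more material.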